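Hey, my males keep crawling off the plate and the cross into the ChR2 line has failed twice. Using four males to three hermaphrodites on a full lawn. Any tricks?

The full lawn is the likeliest problem, because males wander in search of mates and rarely meet three hermaphrodites on that much food. Put 10 to 20 µl of OP50 in the centre of an unseeded 35 or 60 mm plate and let it dry and grow overnight. That small spot keeps everyone together and away from the walls. Add 10 to 12 males to three L4 or very young adult hermaphrodites, set up two or three plates, and keep them at 20 °C.

Next, consider the males' age, since mating drops off within a few days of adulthood. Pick them as L4s from a well-fed plate the day before, and expect a few to escape even then. Transfer them gently with very little bacteria, and avoid carrying over eggs or larvae.

If your males carry a mutation that affects movement or mating, they may simply be poor at it. A parallel plate of N2 males with the same ChR2 hermaphrodites will tell you. If only that one works, reverse the cross by using its heterozygous ChR2 male progeny on your other strain, following the fluorescent marker. If the transgene is integrated on X, those males will be hemizygous and pass it to all their daughters. Rollers mate poorly, so keep a rol-6 marked line as the mother where possible.

After 24 to 48 hours, move each hermaphrodite to her own plate and check the progeny about three days later. A brood approaching half males means she mated well. Pick L4 hermaphrodites from those plates so they are still virgins, and confirm they are cross progeny by a paternal marker or PCR. The ChR2 marker alone won't tell you when it comes from the mother.

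If even N2 males fail, try hermaphrodites about four days into adulthood, which have used up most of their own sperm. Broods will be small, but mostly cross progeny.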